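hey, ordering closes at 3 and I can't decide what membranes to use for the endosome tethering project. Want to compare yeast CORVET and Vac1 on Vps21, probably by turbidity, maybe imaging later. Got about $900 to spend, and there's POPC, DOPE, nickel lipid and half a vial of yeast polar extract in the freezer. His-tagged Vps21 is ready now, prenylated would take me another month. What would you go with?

I'd go with defined liposomes and price the PI3P first (diC16 or dioleoyl, not soluble diC8). Both proteins need it, and CORVET needs about 10 mol%, roughly 0.1 mg per µmol of lipid. It also needs a loosely packed, vacuole-type background, so POPC or plain PC/PE could make it look inactive.

Order for dilinoleoyl PC, PE, PS and PA at 33.6, 18, 4.4 and 2 mol%, plus 18% soy PI, 10% PI3P, 8% ergosterol and 1% diacylglycerol, with your nickel lipid at 5%. Extrude at 100 nm, swapping in 0.2% rhodamine-PE for imaging. $900 may be tight, so buy the smallest packs. The yeast extract is a possible fallback with 10% PI3P added, but too undefined for the main comparison.

Use His-Vps21 now and confirm key results with prenylated later. Remove any His tags from CORVET and Vac1, since they can bind nickel lipid and mimic tethering, and run GDP and no-Rab controls.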